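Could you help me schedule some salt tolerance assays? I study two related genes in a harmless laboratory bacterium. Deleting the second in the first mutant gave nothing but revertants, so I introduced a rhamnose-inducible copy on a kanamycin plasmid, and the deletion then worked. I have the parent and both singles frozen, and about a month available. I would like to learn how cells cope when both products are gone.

Spend the first week trying to lose the plasmid. Revertants can reflect recombination bias or a mild growth disadvantage, so your double may be viable. Simply withholding rhamnose could leave enough protein to conceal salt sensitivity.

1. Freeze today's strain. Start three rich cultures without kanamycin or rhamnose, plus the parent carrying the same plasmid.
2. Transfer at 1:1,000 each day, plating each time. Patch colonies with and without kanamycin and save the earliest sensitive ones.
3. Check both loci and plasmid absence by PCR, with one primer pair inside the supplied gene.
4. Send the parent, frozen intermediate and cured isolates for genome sequencing.
5. Follow up every extra mutation. Reintroduce the intact gene, confirm expression and look for impaired growth, which would suggest suppression. Knock it out in the parent and test salt tolerance too.
6. Compare plasmid-free parent, singles and double, with and without added salt, omitting drug and inducer.

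Success is not guaranteed. If only the control sheds the plasmid, or cured cells are very sick or suppressor-dependent, use rhamnose withdrawal and report residual protein.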